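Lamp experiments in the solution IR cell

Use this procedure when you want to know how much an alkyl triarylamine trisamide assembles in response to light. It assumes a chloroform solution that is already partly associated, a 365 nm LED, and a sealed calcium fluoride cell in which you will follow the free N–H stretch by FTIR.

The free N–H band at 3433 cm⁻¹ weakens when amides bond, but also when light oxidises these molecules. Expect about 20 points of apparent extra bonding with only a few percent radicals, possibly because each radical cation affects several neutral molecules.

1. Irradiate one of two identical aliquots, so that the other controls for ageing.
2. Promptly run FTIR and UV-Vis-NIR on both at matching age and temperature. Growth near 3200 and 1566 cm⁻¹ and 820 nm reveals oxidation products. Normal stacks absorb near 3290 and 1655 cm⁻¹.
3. Compute α = 1 − A/A₀ from free N–H areas. A₀ represents fully dissociated neutral compound at identical concentration and path length, which defines zero bonding.
4. Subtract nothing for radicals, because their count does not give oxidation's contribution.
5. Seek structural evidence before claiming assembly, since α cannot establish it here. Small-angle scattering is a reasonable choice for large, persistent aggregates.
6. Where oxidation accompanies the loss, record "X% bonded in the dark, at most Y% after light".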